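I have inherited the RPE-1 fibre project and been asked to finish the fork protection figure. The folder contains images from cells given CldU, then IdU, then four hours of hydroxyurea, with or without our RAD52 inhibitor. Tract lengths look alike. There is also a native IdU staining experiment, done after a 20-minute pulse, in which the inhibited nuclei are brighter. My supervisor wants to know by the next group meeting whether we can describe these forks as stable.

Brighter nuclei suggest that nascent DNA has become single-stranded. Could its partner have been removed without shortening the fibres? Yes, because one surviving labelled strand still stains at full length. I cannot call these forks stable until I have digested that strand with S1 nuclease.

I need vehicle and inhibitor cultures, each with and without 50 µM mirin to block MRE11, plus unstalled dishes, all in pairs. I will permeabilise them for 5–10 minutes in buffer containing 0.5% Triton X-100 and rinse with PBS, then S1 buffer. One dish per pair gets 20 U/mL S1 for 30 minutes at 37°C, and the other gets buffer. Then I will wash, scrape, pellet, lyse and spread.

My deciding comparison is IdU length in dual-labelled fibres from digested inhibitor and digested vehicle samples. A deficit seen only after S1, and rescued by mirin, would support degradation. Gaps are also cut, so mirin should dim the native signal too. I will check for breaks with neutral comets. The precedent is slim and comes from fibroblasts, so I need my own replicates.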